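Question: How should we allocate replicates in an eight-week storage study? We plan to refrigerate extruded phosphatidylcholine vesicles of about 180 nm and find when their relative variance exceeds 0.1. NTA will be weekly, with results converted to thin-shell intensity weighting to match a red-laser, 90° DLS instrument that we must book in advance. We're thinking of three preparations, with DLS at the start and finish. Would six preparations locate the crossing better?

Best answer: Your endpoint is a threshold on a quantity that has been reweighted, so consider what the weighting lets through. If it mutes the margins of a population, changes at those margins barely register. Every replicate shares that bias, and averaging more of them just makes the biased value more precise.

In your setup, the weight has its first peak near 225 nm and falls to almost nothing near 350 nm. Probably because both tails are muted, converted relative variance is typically about 40% less than the DLS polydispersity index (PDI). A sample can remain just under 0.1 on your chart while its PDI approaches 0.2. You would risk recording the crossing late, or never, and overstating the storage life.

Change the analysis before doubling the preparations. At each time point, fit NTA by iterative maximum likelihood and take the mean and the variance over squared mean directly from the number-weighted result. You lose little by abandoning conversion, since it doesn't improve overall agreement between the means. Book DLS for intermediate weeks as well, and judge the crossing from native relative variance and PDI together. They usually differ by no more than 0.05, occasionally 0.08, and a wider gap calls for a bead check and a search for aggregates. Start with your three preparations, and use the baseline scatter in those two measures to decide whether you need more.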